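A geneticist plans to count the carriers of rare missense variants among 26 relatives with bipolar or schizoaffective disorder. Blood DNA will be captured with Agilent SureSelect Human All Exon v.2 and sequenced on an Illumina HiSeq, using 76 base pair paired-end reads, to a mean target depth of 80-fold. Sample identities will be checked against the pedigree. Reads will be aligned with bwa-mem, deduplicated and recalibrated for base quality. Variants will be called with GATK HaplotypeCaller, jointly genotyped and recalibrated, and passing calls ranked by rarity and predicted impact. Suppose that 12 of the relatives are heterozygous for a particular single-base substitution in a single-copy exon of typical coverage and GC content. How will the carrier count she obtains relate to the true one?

Her count should match the true one, with 12 heterozygous carriers and 14 non-carriers.

A single-base substitution in a well-covered, single-copy exon is among the easiest variants for exome sequencing to genotype. At roughly 80-fold depth, each carrier should have about 40 reads showing each allele. Capture and alignment can slightly favour the reference allele, but one mismatch has little effect on either a long capture probe or the placement of a 76 base pair read.

Could errors nevertheless pass the filters and change who appears to share the variant? To miss a carrier, nearly all of the variant reads would have to be absent. Even in a sample with only 30 reads at the site, about 15 should show the variant, and the chance of seeing two or fewer is less than one in a million, assuming even sampling. To create a false carrier, the same wrong base would have to appear in a substantial fraction of reads, whereas error rates at good-quality bases are roughly 0.1–1%, or less than one read in 80.

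The miscalls that do survive filtering are concentrated in poorly covered, GC-extreme, repetitive or duplicated regions, and this exon has typical coverage and composition and a unique location. Deduplication limits the influence of PCR errors, joint genotyping assesses the site in every relative, and the pedigree check guards against sample swaps. She can expect to count 12 carriers among the 26.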